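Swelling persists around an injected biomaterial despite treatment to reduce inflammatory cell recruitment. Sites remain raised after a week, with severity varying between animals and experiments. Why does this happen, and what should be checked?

The likeliest explanation is that much of the lump is the material itself, plus water it has absorbed, which reducing cell recruitment won't change. Differences in injection volume, depth, mixing or crosslinking would explain the variability. Measure each batch's swelling in PBS at 37 °C, and standardise preparation and injection.

Next is inflammation that the treatment misses. Resident macrophages and mast cells can keep vessels leaky, especially with endotoxin, residual crosslinker or unsuitable pH or osmolality. Test the batches, and purify or replace any that fail. Also confirm that the treatment reduces cells at the site throughout the week, and adjust dosing if they rebound.

The quickest way to separate these is ultrasound, if available, followed by H&E on a few large and small lumps. Mostly acellular material indicates bulk or water uptake, a fluid pocket suggests a seroma, and a thick cellular rim indicates inflammation. Heat, pus, ulceration or progressive enlargement raises concern for infection and needs veterinary review and culture.

Next time, compare vehicle and material, each with and without treatment, balanced across batches and operators. Measure immediately after injection and on days one, three and seven. If the lumps track swelling in vitro, inject less or reformulate, and judge inflammation by histology or flow cytometry.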